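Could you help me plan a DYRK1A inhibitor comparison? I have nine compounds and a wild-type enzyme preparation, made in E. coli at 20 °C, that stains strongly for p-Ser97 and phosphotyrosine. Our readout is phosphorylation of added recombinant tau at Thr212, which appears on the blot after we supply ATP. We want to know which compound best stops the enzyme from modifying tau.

Your existing enzyme is suitable, and an ordinary dose-response assay will answer the question. A special preparation is needed when the readout is DYRK1A's own Ser97, which is modified once during folding and does not return after stripping. For that purpose, one expresses Y319E or Y319D at about 6 °C. You are measuring phosphate transfer to tau, which mature kinase carries out repeatedly, so the phosphate already on the enzyme is no obstacle.

Begin with a short time course and enzyme titration to find conditions where p-Thr212 accumulates linearly. Next, preincubate the kinase with serial dilutions of each compound, holding DMSO constant, and start the reactions with fixed amounts of tau and ATP. Put vehicle, no-ATP and no-enzyme controls on each blot.

Normalise p-Thr212 to total tau, subtract the no-ATP background, and express each value as a fraction of the background-corrected vehicle. Fit four-parameter logistic curves and compare IC50 values across independent runs, stating the ATP concentration. The resulting order will describe inhibition of mature DYRK1A acting on tau, which is what you need.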